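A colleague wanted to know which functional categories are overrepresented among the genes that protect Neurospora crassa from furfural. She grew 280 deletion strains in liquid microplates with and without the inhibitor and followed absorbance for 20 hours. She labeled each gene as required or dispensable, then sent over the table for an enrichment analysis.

The enrichment should wait, because the dispensable group may contain protective genes. A deletion can match wild type in microplates yet be clearly furfural-sensitive on agar, though how often is unknown. Spot every strain in triplicate on agar with zero, moderate and strong doses, such as 0, 30 and 60 mM. Follow radii for several days, scoring delay and extension separately. Divide each strain's treated-to-untreated extension ratio by wild type's. Values below one, beyond replicate variation, indicate sensitivity. Run the enrichment on genes reproducibly implicated in either format.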